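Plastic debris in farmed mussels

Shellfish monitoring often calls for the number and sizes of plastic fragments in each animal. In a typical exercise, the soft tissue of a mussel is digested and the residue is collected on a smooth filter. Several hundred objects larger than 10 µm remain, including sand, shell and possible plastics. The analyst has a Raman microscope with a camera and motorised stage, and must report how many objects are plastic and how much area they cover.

Let the camera measure the particles and the spectrometer identify them. Rapid mapping followed by clustering tends to read low because weak spectra, especially at edges, receive no polymer label. Fragments shrink, split or vanish, and perhaps only half their number and a third of their area survive.

Clamp a sparsely loaded filter flat and photograph it in darkfield, giving the smallest target more than about 50 pixels of area. Blur lightly and threshold against the Gaussian-weighted local mean minus a constant, starting with windows of 49 pixels for large objects and 9 for small ones. Tune these settings against several hand-marked images, examining misses and false detections separately.

Next, record about 20 s of signal near each object's centre, well inside the material, and search a spectral library. Probe a few objects at several positions to confirm that one suffices. Count the confirmed plastics and add their optical areas.

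Not every laboratory finds the same shortfall. To establish yours, map one field and divide its mapped area by its confirmed optical area.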